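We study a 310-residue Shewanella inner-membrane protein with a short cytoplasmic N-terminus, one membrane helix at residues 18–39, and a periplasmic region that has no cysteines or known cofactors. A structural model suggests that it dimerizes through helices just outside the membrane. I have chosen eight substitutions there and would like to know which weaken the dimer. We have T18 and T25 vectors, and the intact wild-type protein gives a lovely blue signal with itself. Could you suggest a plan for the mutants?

Make your primary constructs from the periplasmic region alone, and deliberately express it in the cytoplasm. Full-length fusions preserve topology, but they can stay blue for every mutant and hide real defects. The membrane may concentrate them enough to saturate the reporter, or host proteins may bridge them. The cause is unsettled.

1. Clone approximately residues 38–310, dropping the tail and essentially the whole membrane helix. Add no signal peptide. Keep the helices next to the membrane, since they form your predicted interface.

2. Attach T18 and T25 at the N-terminus, where the anchor was, and put each substitution into both fusions.

3. Test the wild-type domain against empty vectors. Start with overnight spots at 30°C on 40 µg/mL X-gal and 100 µM IPTG. Your domain has no apparent need for disulfides or cofactors, which favors folding in the cytoplasm. If it gives no signal, or the membrane helix proves to drive association, rely on step 6.

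4. Spot the mutants alongside wild type, and immunoblot those that lose color to exclude degradation.

5. Build full-length versions in parallel for comparison and for testing membrane partners. A blue result from these does not cancel a defect in the isolated domain.

6. Crosslink representative affected and unaffected mutants as full-length proteins in cells. This matters because the truncation approach rests on qualitative evidence from a single protein. In a cysteine-free background, introduce one interface cysteine within about 8 Å of its counterpart, with a distant site as a negative control. Confirm that the variants retain their phenotypes. Apply 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type. Less dimer can mean dissociation or altered conformation.

Finally, assay function independently, because loosening the dimer could either activate or inactivate your protein.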